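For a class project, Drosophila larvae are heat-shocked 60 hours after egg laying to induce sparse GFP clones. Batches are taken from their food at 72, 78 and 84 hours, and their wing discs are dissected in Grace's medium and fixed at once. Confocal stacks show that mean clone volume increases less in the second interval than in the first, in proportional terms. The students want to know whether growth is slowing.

Question 1. When might the medium explain slowing in such young discs?

It might during many hours of culture, possibly through extracellular adenosine. One would then test adenosine deaminase at about 8.3 ng/ml before inferring an intrinsic limit.

Question 2. Is that test needed here?

No. All the growth happened inside feeding larvae, and the discs were fixed immediately.

Question 3. How should the students proceed?

They should calculate ln(V₂/V₁)/(6 hours) from mean volumes for each interval, estimating uncertainty across larvae. A drop exceeding that uncertainty indicates slowing in the animal.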